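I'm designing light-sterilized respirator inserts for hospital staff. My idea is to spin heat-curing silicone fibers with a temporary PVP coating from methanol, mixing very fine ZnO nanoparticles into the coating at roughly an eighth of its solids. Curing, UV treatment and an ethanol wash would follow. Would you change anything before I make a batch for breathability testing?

Yes, change when the ZnO goes on. If your materials behave like Sylgard 184 with ZnO under 50 nm, expect almost no airflow through the finished inserts. In that system, the coated fibers look normal, but the washed mat is nearly sealed and has lost much of its ZnO. Attaching particles afterward retains more and leaves most mats about as breathable as plain ones.

Spin with plain PVP, cure and wash, then immerse the mat in ZnO in isopropanol under UV. Make your batch that way, and check its washed airflow against several particle-free controls.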